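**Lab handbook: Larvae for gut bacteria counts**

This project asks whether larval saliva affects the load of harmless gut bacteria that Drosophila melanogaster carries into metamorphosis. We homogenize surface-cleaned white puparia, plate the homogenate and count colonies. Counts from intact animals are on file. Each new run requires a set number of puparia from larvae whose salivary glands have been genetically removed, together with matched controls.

1. **Use GawB-derived hsp70-Gal4, and do not heat-shock it.** This choice decides whether you get samples at all. The line expresses constitutively in larval glands, possibly through a cryptic enhancer in the vector. A third-chromosome insertion works, but unrelated constructs may not. Do not substitute AB1, C147, T155 or 34B. Despite their gland annotations, no larvae survive when they drive hid, presumably because essential cells die too.

2. **Test the stock with UAS-nuclear-GFP.** Inspect each instar at the rearing temperature and accept only gland fluorescence, since any labeled tissue is at risk from hid.

3. **Mate the driver to the UAS-hid, UAS-nuclear-GFP stock.** Hid kills the cells, and GFP exposes remnants. Set up reporter-only controls at the same time.

4. **Incubate at 25°C from egg laying through pupariation.** Keep vials below 30°C and away from the bacterial incubator, because heat stress can activate Gal4 in all tissues. Specificity holds at 29°C with little room for drift. Protocols needing heat shock, or Gal80ts shifts of 30°C and up, are incompatible.

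5. **Mix fresh food from about equal parts dry yeast and water.** Do not let it crust over, since the glands are thought to lubricate meals. Feed controls identically, because diet affects gut bacteria.

6. **Inspect live larvae before sampling.** Glands must be plain in controls and undetectable with hid. Reject batches with green nuclei elsewhere, which indicate unintended induction.

7. **Size the run from a pilot.** Divide the puparia required by the lower confidence limit for the proportion of hatchlings that pupariate, and start at least that many. No established survival figure exists.

8. **Qualify replacement drivers by these same steps.** Require both missing glands and survivors. Complete lethality calls for another driver.

9. **Record when glands vanish and when larvae pupariate.** Neither timing is established, and either could affect counts. Remember that survival does not rule out damage to dispensable tissues.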